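Does a destructive treatment necessarily destroy the evidence?

To sequence rare bacteria in milk, analysts burst the animal's cells and digest their DNA. Storage in ethanol might be expected to leave bacterial DNA equally exposed, but enough can escape to be detected. Nobody knows why.

Detergent, too, can accomplish less than expected. Preparations of cell-derived vesicles, briefly exposed to it before labelling, can still speckle recipient cells almost as brightly as untreated material, again without an established explanation. Both cases involve a loss that is easily overestimated.

**Worked case**

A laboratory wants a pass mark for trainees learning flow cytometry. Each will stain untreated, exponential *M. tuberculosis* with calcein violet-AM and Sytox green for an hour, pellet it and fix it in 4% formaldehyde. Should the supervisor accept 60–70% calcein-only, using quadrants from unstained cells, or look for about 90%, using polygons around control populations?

The lenient mark treats formaldehyde as others treat ethanol or detergent, with calcein as the supposed casualty. It would certify faulty technique. No shared mechanism is established, and whereas persistence spoils a vesicle blank, here it is welcome.

Calcein loads well and both dyes endure fixation, so these cultures read about 90–95% calcein-only and 0–5% Sytox-only. Choose the second standard, confirming it locally because the evidence covers one strain. Have trainees set the calcein threshold on unstained cells, then carry the Sytox boundary around the entire dual-stained live cluster. Anyone obtaining 60–70% should recheck that boundary and the culture's age, since older cells turn double-positive.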